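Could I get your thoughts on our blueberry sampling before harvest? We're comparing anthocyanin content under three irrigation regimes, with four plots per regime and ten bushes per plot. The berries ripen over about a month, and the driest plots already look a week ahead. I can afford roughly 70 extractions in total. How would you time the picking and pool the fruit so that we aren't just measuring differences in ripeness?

I'd pick each plot at matched ripeness, when about 25, 50 and 75% of its crop has turned blue. Track this twice weekly on tagged branches, counting fruit already removed.

Berries keep accumulating anthocyanin after turning blue, so clear all blue fruit five days before each sampling. Then pool ten fully blue berries from each of the eight inner bushes, covering both canopy sides. Freeze promptly and grind each pool whole.

Twelve plots at three picks gives 36 extractions, leaving room for 12 duplicates, controls and reruns. Analyse picks as repeated measures, with four replicates per regime.

Record Brix and acidity as ripeness checks, and weigh the berries. Report anthocyanin per berry as well as per gram, because smaller, droughted fruit has proportionally more skin.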